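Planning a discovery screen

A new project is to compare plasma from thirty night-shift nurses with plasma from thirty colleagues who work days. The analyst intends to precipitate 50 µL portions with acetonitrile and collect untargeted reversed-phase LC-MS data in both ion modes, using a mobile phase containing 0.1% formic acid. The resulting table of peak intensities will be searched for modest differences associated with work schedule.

The only acid in this plan meets the sample after the protein has been removed, which is too late to gain what pretreatment offers. Plasma brought to 1% formic acid before precipitation gives higher average signal in both polarities and tighter replicates, chiefly in positive mode. Acidifying the finished extract does not raise signal, and omitting acid buys only slightly more features.

Mix 5.6 µL of 10% aqueous formic acid into each 50 µL sample, blank and pooled control. Hold contact time constant across tubes, then add the acetonitrile.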